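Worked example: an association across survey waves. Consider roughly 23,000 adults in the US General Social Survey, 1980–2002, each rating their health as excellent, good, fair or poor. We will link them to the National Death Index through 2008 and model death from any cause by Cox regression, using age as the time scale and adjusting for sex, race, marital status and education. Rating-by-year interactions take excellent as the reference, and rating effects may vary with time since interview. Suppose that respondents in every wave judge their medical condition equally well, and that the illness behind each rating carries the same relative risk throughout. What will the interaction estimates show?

Let's draw two follow-up lines, one running from 1980 to 2008 and the other from 2002 to 2008. The first is 28 years long and the second only six. Because a health rating predicts death best soon after it is given, a single hazard ratio per wave would be diluted on the long line and strong on the short one. We could mistake that for people becoming better judges of their health.

But our model lets rating effects vary with time since interview. We are thus comparing waves at the same elapsed time, and all of them supply roughly the first six years. To leave an appreciable false trend, our time function would have to miss much of the early decline, for example by lumping the first fifteen years together. A reasonably flexible function should leave little, and censoring everyone at six years gives us a simple check.

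Next we might worry that mortality fell over these decades. A decline shared across ratings goes into the main effect of year, which accompanies the interactions. It can change absolute gaps between groups without changing their hazard ratios. To move the interactions, medical progress or shifting reporting habits would have to alter the relative risk attached to a rating, and we have supposed that this stays fixed. Using age as the time scale also keeps our comparisons between people of the same age as the population grows older.

So we expect the rating-by-year coefficients for good, fair and poor all to lie near zero, meaning interaction hazard ratios near one, with sampling scatter and no systematic trend. Worse ratings will still predict higher mortality, especially soon after interview, but at a given time since interview that gradient should look the same in every wave.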